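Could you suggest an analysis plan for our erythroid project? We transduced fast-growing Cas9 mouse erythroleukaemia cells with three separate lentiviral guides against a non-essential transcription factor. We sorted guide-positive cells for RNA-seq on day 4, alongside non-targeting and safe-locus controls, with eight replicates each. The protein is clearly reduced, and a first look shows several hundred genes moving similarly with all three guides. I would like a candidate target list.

Run your usual differential expression analysis against the time-matched controls, keeping genes that agree across guides. FDR below 0.1 and absolute log2 fold change above 0.2 suit a partly edited pool.

Timing becomes a worry when dividing pools are harvested after a week or more, because knockouts may have been outgrown or compensated, although evidence for such fading is mixed. You harvested on day 4 and caught a broad response, so no earlier harvest is needed. Check the fold changes in an independent transduction, and remember that some candidates may be indirect.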